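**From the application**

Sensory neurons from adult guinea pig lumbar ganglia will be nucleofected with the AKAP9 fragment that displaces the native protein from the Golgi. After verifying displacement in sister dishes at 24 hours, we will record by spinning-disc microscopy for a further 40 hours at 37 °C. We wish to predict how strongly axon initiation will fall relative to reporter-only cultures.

**Colleague's comments**

The validation ends just as the measurement begins. Continued expression can wear cells down well after a construct first proves effective. Cerebellar interneurons carrying the calcium indicator D3cpv, for example, glow usefully within days yet can degenerate within two weeks, for unexplained reasons.

Your sister dishes are equally uninformative about later health. Initiation will probably fall, but dying neurons may contribute much of the drop, which you would attribute to displacement.

In the corresponding rat neurons, this fragment is adequate at 24–36 hours but sacrifices too much viability for extended recording. Only survival counts through 64 hours will settle that for guinea pigs. I recommend keeping it for early staining and filming BFP-marked CRISPR knockouts, which in rats have reduced AKAP9 by 48 hours and mostly fail to initiate through 64. Design guinea pig guides, deliver them before plating, and confirm both depletion at 48 hours and survival matching non-targeting controls.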